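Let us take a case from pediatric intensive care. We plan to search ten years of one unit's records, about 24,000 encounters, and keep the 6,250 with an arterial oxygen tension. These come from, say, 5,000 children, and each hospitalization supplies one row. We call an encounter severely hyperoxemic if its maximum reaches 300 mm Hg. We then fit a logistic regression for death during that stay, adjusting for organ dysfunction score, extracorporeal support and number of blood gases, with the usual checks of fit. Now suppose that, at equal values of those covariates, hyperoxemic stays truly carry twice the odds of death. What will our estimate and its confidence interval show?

We should obtain an adjusted odds ratio near 2, with an interval of about the right width that will very likely exclude 1. If roughly 400 stays end in death and a quarter of all stays are hyperoxemic, it might run from about 1.5 to 2.7. We might worry that readmitted children supply dependent rows, but we average only 1.25 stays per child, and most children appear once. To narrow the interval appreciably, both hyperoxemia and the unexplained risk of death would have to correlate strongly across a child's stays, and each child can die only once. Clustering our standard errors by child would leave the estimate unchanged and barely move its limits.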